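A microscopist replacing one fast calcium indicator with its successor naturally expects the old definition of a healthy neuronal response to hold. But the successor's peaks can be less than half as tall, probably in part because its glow fades sooner. Normal brains fail the test, since the benchmark belonged to one particular tool.

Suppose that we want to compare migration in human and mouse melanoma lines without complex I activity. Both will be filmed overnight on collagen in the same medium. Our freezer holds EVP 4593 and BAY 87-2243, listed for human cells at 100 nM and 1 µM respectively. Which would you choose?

We are asking one calibration to cover two populations, and it will describe the second only as far as that resembles the first. Swapping cells here is like swapping indicators. If the mouse cells keep respiring, unequal inhibition could masquerade as a difference in migration.

I would start with EVP 4593. On thin evidence, its required dose merely doubles in mouse melanoma, whereas that of BAY 87-2243 rises twentyfold, possibly because its binding site differs. Even so, neither dose can simply be copied. Bracket 100–200 nM in each line, and find the lowest concentration that wipes out maximal, uncoupled respiration. A small dose doesn't prove specificity, so confirm that it leaves the growth of complex I knockouts untouched in medium containing pyruvate and uridine.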